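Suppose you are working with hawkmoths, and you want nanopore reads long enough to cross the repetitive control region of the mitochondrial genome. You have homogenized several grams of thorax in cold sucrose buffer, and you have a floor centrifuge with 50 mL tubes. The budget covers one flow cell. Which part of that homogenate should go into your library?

Most people would remove nuclei at 1,000 × g and sequence the next pellet, but much of the thorax's nuclear DNA is still suspended. Collect at 6,000 × g and you can expect nothing better than whole tissue, whatever the sequencer.

So use that second spin for disposal. Take its supernatant to 13,000 × g, and harvest there. Your species and rotor need their own settings, so try middle spins from 2,000 to 8,000 × g. Let qPCR identify the final pellet with the highest mitochondrial-to-nuclear ratio, provided it yields enough DNA to load.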